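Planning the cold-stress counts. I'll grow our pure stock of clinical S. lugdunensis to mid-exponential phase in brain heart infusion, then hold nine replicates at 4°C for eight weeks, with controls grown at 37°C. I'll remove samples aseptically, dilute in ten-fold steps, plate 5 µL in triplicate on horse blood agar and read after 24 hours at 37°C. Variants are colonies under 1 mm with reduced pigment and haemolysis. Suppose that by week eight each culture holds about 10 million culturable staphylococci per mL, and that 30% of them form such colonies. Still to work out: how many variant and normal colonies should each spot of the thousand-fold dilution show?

The straightforward calculation gives 50 colonies per spot. Ten million per mL diluted a thousand-fold is 10,000 per mL, and 5 µL is 0.005 mL. At 30%, that makes 15 variants and 35 normal colonies.

Could the tiny, pale colonies be contaminants picked up over eight weeks? They would have to reach about 3 million per mL, so a few stray cells introduced during plating could not account for them. Skin staphylococci, the likeliest intruders, barely grow at 4°C. A cold-tolerant organism could multiply, but it would have to enter all nine cultures despite a pure stock and aseptic handling, reach a similar share in each, and pass for a staphylococcus on blood agar at 37°C. That is far less plausible than slow-growing, weakly pigmented, weakly haemolytic variants, which are a familiar staphylococcal response to stress. Contamination gives me no reason to alter the expected counts.

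Individual spots will scatter through sampling alone, by roughly 7 colonies in the total and 4 in the variants, so I'll pool each triplicate, expecting about 45 variants among 150 colonies. Fifty is a busy spot, so I'll judge size on separated colonies, with the next dilution giving about five per spot for comparison.

The simple calculation holds: each spot of the thousand-fold dilution should average about 15 variant and 35 normal colonies.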